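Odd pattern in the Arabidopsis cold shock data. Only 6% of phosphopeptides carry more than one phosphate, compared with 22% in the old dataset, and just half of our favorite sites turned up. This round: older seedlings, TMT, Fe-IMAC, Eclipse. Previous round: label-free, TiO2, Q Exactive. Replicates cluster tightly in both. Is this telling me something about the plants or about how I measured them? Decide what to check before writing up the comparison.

Most likely this reflects how I measured them. Enrichment, labeling and instrument all changed along with seedling age, so I can't attribute the difference to biology, and tight replicates only show precision. Recovering half of a site list is also ordinary across different DDA workflows.

I'll check these in order:

1. I'll search both datasets with identical settings apart from TMT, allowing at least three phosphates, and compare absolute counts. Extra singly phosphorylated identifications could lower the percentage without any loss.

2. I'll look for the missing favorites before localization and completeness filtering, including on other peptide forms.

3. I'll review elution and loading. Multiply phosphorylated peptides bind Fe-IMAC tightly and may have stayed on the resin, so I'll try a second elution with fresh ammonia, acidifying immediately. They can also be lost on metal LC surfaces.

4. I'll split one unlabeled digest between TiO2 and Fe-IMAC, add a TMT-labeled IMAC arm, and run all three on the Eclipse. That separates enrichment bias from TMT's effects, including its tendency to hinder identification of these peptides. Labeling before enrichment can also reduce capture on Fe-NTA, which might explain missing favorites, though not necessarily the multiplicity shift. If that's my resin and the labeled arm is weak, I'll desalt its flow-through and re-enrich in 0.5% acetic acid, at about pH 3, to check.

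For the write-up, I'll compare cold responses within each experiment at shared, localized sites, and describe the rest as not detected. Essential favorites can be followed up by PRM. Any claim about age needs both ages grown and processed together.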